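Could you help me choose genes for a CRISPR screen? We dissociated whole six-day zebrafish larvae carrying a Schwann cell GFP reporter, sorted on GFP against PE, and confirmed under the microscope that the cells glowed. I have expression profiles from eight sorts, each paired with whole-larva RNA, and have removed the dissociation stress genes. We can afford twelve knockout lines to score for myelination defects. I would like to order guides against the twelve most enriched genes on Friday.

Hold the order until you know where those twelve are expressed, or you may spend months raising pancreas mutants. Digestive cells can enter your gate through autofluorescence or weak reporter activity, and they glow under the microscope too. Their enzyme transcripts are so abundant and exclusive that a small, overrepresented population can head the list, while background pulls modest Schwann cell transcripts towards a ratio of one. Eight sorts can simply repeat this eight times.

1. Write the tissue of origin beside each leading gene. Set aside any block of trypsin, elastase and chymotrypsinogen, and flag unfamiliar genes that track it across sorts.
2. Find established markers such as mbpa and mpz. Draw candidates from at least that deep, even if it means passing a hundred higher entries.
3. Test a few dozen by in situ hybridization in intact larvae, since many may fail. Using qPCR on the sorted RNA would only measure the same mixture again.
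4. Order guides for those that stain Schwann cells.

Your sort may prove clean, and the first two steps take only an afternoon.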